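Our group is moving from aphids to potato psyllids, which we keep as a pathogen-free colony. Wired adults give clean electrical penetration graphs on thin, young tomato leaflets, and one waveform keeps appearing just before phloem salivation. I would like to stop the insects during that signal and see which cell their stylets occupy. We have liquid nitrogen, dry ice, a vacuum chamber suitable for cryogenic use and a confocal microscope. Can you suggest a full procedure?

What matters most is keeping the leaflet between the nitrogen and the psyllid. Aiming at the insect promises faster freezing, but the stream is liable to sweep it away and drag out the stylets.

1. Strap the attached leaflet to a rotatable holder with an access hole. Fasten the gold wire to a contact on the holder, so that everything turns together.
2. Let the psyllid grip the upturned underside, then gently invert the leaflet, leaving the space above clear. If feeding has begun, confirm that the signal continues.
3. Hold the nitrogen under vacuum for several minutes until it freezes. Pour within about 15 seconds of releasing the vacuum. This should reduce insulating boiling, although ordinary nitrogen may suffice.
4. When your waveform appears, pour onto the upper surface while recording, with the psyllid hanging below.
5. Cover the leaflet immediately with powdered dry ice.
6. Sever it into 95% ethanol at −78.5 °C. Leave it for at least two days, then at −20 °C for at least one day, and let it warm slowly in a foam box.
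7. Search the underside in ethanol using a stereomicroscope and transmitted light. Include leaflets without insects, since bodies can snap off and leave stylets behind.
8. Dissect from the upper surface to the phloem, removing the xylem. Only then excise about 50 mm² around the stylets for staining and confocal imaging.
9. Verify that the waveform lasted until freezing and that the tips are visible. Score unidentifiable cells as uncertain.

With aphids, only a third to a half of attempts retain stylets, so ten usable samples need at least 20 to 30 freezes, plus spares for dissection losses. The approach rests on experience with small aphids on thin melon leaves, and its advantage is unmeasured. Check retention and tissue preservation in a psyllid pilot before fixing your numbers.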